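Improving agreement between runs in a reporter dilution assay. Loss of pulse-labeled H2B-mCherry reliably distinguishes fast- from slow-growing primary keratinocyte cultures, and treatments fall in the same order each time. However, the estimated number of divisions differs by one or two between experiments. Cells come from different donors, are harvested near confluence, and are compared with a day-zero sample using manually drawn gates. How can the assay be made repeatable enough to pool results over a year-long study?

I'd start by standardizing the fluorescence measurement and harvesting earlier. Your consistent ranking says the assay works, and an offset of one or two divisions means a two- to fourfold signal difference, which could come from the baseline, confluence or real donor variation.

First, reanalyze your existing files with one template for live single cells, replacing manual fluorescence gates with medians. Subtract unlabeled-cell autofluorescence and calculate divisions as log2 of the day-zero signal divided by the final signal. If the runs converge, gating was the problem. A similar offset across all treatments points toward the baseline or instrument, while compression among the fastest cultures suggests confluence or signal nearing background.

For new runs, fix the pulse length and take day zero about 24 hours after washout, checking once that fluorescence has peaked, since residual translation and maturation continue. Give each donor its own baseline in every run, and use one lot of calibration beads to set the cytometer to the same target values.

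Seed at a fixed density and harvest at a fixed time, with the fastest culture still below about 70% confluence, because crowded keratinocytes slow down and differentiate. Keep passage range, calcium and feeding schedule constant, reserve supplement lots, and detach completely so you don't select a subpopulation.

Freeze enough early-passage vials from one donor to include a reference in every run for the year. Before starting, test it alongside two other donors on three separate occasions, aiming for agreement within about half a division. If the reference holds steady while donors differ reproducibly, that variation is biology. Check the estimates once against cell counts or time-lapse imaging, remembering that death and poor attachment lower counts.

For pooling, include an untreated control for each donor and run, and fit a mixed model with treatment as a fixed effect and donor and run as random effects. If absolute numbers still drift, report differences from the matched control, which may also let you keep your existing experiments.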